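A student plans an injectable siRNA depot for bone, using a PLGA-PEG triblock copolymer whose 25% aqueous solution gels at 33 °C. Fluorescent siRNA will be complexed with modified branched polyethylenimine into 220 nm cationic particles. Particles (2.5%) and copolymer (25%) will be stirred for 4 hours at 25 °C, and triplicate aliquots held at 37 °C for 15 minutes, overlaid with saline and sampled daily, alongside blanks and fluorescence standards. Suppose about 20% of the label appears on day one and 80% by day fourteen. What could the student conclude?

The student could conclude that the formulation gives sustained release of labelled siRNA in saline at 37 °C, with a modest initial burst and most of the load released over two weeks.

The first 20% probably comes largely from material near the surface. The next 60% emerges at an average of roughly 4 to 5% per day, consistent with particles escaping as the gel loosens and erodes. The blanks and standards allow the signal to be corrected for background and converted into amounts.

Charged particles could shift the gelling temperature or stiffness from that of the polymer alone. To undermine this result, though, they would have to prevent a stable gel from forming at 37 °C. An ungelled mixture would disperse into the saline and give up most of its label in the first samples, whereas this one retains 80% after a day. Any smaller change is already included in the curve, because release was measured from the loaded mixture itself. The profile therefore supports moving on to test gene silencing by the released material.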